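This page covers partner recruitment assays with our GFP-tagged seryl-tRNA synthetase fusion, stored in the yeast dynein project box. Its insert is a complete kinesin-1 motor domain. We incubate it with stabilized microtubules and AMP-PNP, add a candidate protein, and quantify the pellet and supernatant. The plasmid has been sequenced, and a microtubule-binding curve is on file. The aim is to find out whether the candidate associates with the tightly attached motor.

Use the existing fusion and run the standard pelleting assay. Redesign is needed when a shortened dynein stalk is joined to this scaffold in the wrong helix alignment, as with the weak-binding Dyn1 3015–3309 fusion. This insert is kinesin, whose microtubule-binding surface and nucleotide site share one domain. It has no intervening stalk to misalign, and AMP-PNP holds it in a strong-binding state.

1. Keep AMP-PNP in the reactions and the cushion, so that the motor remains attached during the spin.
2. Choose a tubulin concentration well above the Kd on file, so that most active motor binds.
3. Spin the candidate alone and with bare microtubules, because aggregation or direct binding would put it in the pellet without kinesin.
4. Titrate the fusion at fixed candidate concentration, and plot recruited candidate against pelleted fusion, because only bound motor can recruit it to microtubules.
5. Test an unrelated microtubule-binding domain on the same tagged scaffold, because the candidate might recognize the carrier.
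6. Read reproducible recruitment above these controls as evidence of association with tightly bound kinesin.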